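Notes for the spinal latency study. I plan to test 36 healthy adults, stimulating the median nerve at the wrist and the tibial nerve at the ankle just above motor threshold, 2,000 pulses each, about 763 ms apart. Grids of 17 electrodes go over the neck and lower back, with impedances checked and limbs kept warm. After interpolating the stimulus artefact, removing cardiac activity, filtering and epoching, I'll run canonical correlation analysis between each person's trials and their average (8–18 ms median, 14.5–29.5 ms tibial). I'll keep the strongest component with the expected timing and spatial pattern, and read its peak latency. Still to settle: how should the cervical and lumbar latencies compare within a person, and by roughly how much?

The signal begins as a volley in large sensory fibres. From the wrist it travels roughly 70 cm to the cervical cord, and from the ankle roughly 100 to 110 cm to the lumbosacral cord, which lies near the T12 vertebra. At roughly 50 to 65 m/s, with the leg somewhat slower, the tibial volley must arrive later. Part continues up the dorsal columns, while part excites dorsal horn neurons, generating the cervical N13 and lumbar N22. Warm limbs limit peripheral slowing, and 763 ms allows ample recovery.

Only about a microvolt reaches the skin, mixed with cardiac and muscle activity. Artefact interpolation should end well before either response, cardiac activity is not locked to the stimulus, and zero-phase filtering should preserve timing.

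Canonical correlation analysis then discards everything outside the chosen spatial weighting. Because each trial contributes to its own template, it could fit noise, and selecting for expected timing could make that noise look convincing. However, only 17 weights are fitted to each signal, and averaging 2,000 trials reduces random noise about 45-fold. Single-trial noise of roughly 10 microvolts would leave about 0.2, comfortably below a typical response. Overfitting might flatter amplitudes or mislead in an occasional weak recording, but is unlikely to determine the group latencies. Applying weights from half the trials to the other half would expose such cases.

At the final step, a root or ascending volley could be mistaken for the segmental peak. The spatial criterion guards against this, and an error of roughly 1 to 3 ms could not reverse the ordering. Both windows also cover the usual adult peaks.

The lumbar response should therefore follow the cervical response in essentially every participant, at roughly 22 to 24 ms versus 13 ms. Expect a within-person difference of about 10 ms, tending to be larger in taller people.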